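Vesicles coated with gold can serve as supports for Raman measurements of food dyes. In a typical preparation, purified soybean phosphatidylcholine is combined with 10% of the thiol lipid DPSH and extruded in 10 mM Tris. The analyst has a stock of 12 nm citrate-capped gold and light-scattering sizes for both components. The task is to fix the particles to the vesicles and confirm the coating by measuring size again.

DPSH carries an anionic phosphate as well as a thiol. It therefore makes the membrane negative, and in dilute buffer the equally negative gold is repelled before Au–S bonds can form. Simple mixing leaves most particles free. Measure the vesicles' zeta potential in Tris and, if it is negative, rebuild them with the cationic lipid DOTAP, starting from phosphatidylcholine, DOTAP and DPSH at 65:25:10 by mass. Confirm that they are now positive, then add 100 µL of vesicles (3 mg/mL) to 220 µL of stirring colloid (about 1 mM gold atoms). Stir for two hours at room temperature.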